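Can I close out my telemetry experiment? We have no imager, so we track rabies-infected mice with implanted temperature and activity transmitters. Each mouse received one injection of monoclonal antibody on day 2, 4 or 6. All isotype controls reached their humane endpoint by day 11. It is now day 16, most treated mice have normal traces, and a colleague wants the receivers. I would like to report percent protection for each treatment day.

**Best answer:** Keep recording, and plan on at least three to four months. Normal traces on day 16 are expected whether the antibody has stopped the disease or only postponed it. Virus can persist at the inoculation site and rebound two to three weeks after dosing. Even immunocompetent mice can die more than two months after infection, so today's count could greatly overstate protection.

Measure the antibody's half-life and calculate the fraction remaining as 0.5^(days since dosing/half-life). Watch closely even while a third to a half remains, since rebound can happen at those levels. At the end, plot survival for each treatment day and test survivors' brains, cords and inoculation sites by quantitative RT-PCR.

To learn what sustains control, add treated mice lacking adaptive immunity and a group given an equally neutralizing, Fc-disabled antibody.

Expect earlier treatment to do better, although there is thin evidence of exceptions. Labs get mixed results, so let your own long-term curves settle both the ranking and whether relapse occurs in your model.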